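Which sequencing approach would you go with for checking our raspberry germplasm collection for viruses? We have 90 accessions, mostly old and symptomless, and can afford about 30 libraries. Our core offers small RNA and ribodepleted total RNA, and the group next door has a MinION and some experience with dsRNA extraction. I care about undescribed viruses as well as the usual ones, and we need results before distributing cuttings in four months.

I'd use ribodepleted total RNA in 30 pools of three, with 30 to 40 million 150-base read pairs each. It usually gives longer contigs than small RNA, making unfamiliar viruses easier to recognise. Small RNA yield also depends on the plant's silencing response, so infections in old perennials may go unseen even in deep libraries. MinION dsRNA is a useful follow-up for novel genomes, but can miss DNA and negative-strand viruses.

Sample several canes per accession, extract individually with CTAB to handle the phenolics, and keep aliquots. Request plant ribodepletion and unique dual indexes, then assemble de novo and search at protein level.

Book the core now and submit within a month, leaving six weeks at the end to test all pools by RT-PCR for the viruses found or expected, then members of positive pools. Rubus yellow net virus can be integrated, so a hit alone doesn't prove infection. Check recipients' testing requirements before promising cuttings.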